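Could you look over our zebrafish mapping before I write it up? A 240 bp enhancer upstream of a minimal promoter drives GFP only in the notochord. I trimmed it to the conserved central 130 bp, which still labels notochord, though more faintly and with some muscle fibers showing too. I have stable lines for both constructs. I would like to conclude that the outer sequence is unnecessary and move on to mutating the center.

Hold that conclusion until you have replaced the ends as well as removed them. A core that works alone can be silent between mutated flanks, and the two edits create different spacing and junctions. Your muscle signal is a warning: the core may reach the notochord through broad activity that the whole enhancer controls differently.

1. Keep the 240 bp fragment as your reference, since it is your shortest specific one.
2. Delete the left flank, the right flank and both. Make three matching constructs that substitute those bases while keeping the length at 240 bp. This comparison matters most.
3. Score notochord, muscle and other tissues separately.
4. If a substitution is dark, confirm this in several independent lines carrying a transgenesis marker, alongside the reference. Try a second replacement sequence and intermediate native truncations before blaming an accidental repressor site.
5. Repeat informative central mutations within the reference.

How often the two tests disagree is unknown, so yours may agree. For now, write that the isolated center is sufficient for weaker, less specific expression.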